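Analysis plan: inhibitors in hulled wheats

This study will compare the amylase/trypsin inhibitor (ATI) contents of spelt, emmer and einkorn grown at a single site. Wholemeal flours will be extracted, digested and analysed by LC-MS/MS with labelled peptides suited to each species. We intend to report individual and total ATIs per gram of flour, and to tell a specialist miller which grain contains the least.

A grain could appear low in ATIs because of how it was prepared. In certain common and durum flours, mild bicarbonate yields higher totals than hot propanol/Tris/DTT followed by acetone, with pronounced gaps for 0.19, 0.53 and WASI, while WCI alone goes the other way. Bulk protein yield will therefore play no part in our choice. Findings conflict between laboratories, and hulled wheats may behave differently, so we will test one flour of each species both ways in triplicate.

The bicarbonate arm will extract 50 mg twice with 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8, 22°C, 30 minutes), then vacuum-dry the clarified extract. The propanol arm will extract 50 mg twice with 1 mL of 50% 1-propanol, 0.5 M Tris-HCl and 1% DTT (pH 8.8, 60°C, 30 minutes). Three-quarters of that extract will be acetone-precipitated, so its results will be divided by 0.75.

We will survey all flours with the workflow giving higher totals, taking bicarbonate in a tie. If the species favour different workflows, we will run both throughout and give the miller both rankings.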